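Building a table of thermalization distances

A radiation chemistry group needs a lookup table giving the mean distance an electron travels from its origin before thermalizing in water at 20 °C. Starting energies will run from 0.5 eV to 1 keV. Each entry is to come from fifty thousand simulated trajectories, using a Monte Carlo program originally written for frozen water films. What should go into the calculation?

A table produced straight from that program would put slow electrons too far out, judged against radiolysis, especially below 20 eV. Amorphous-ice elastic data allow long flights between deflections. Multiplying the cross sections by a constant can bring the radiolysis region into line, but the first and last rows will still fit poorly.

Load elastic mean free paths obtained for the liquid instead, together with the corresponding angular distributions. If angles are unavailable, combine the liquid momentum-transfer cross section with isotropic deflection. This is considerably better than ice, although inferior to the full treatment. The inelastic inputs need not change.

The outcome is not uniform across labs, so generate the table twice, varying only the elastic data. Judge rows under 2.5 eV by photoinjection distances, and rows beyond several hundred eV, approximately, by continuous-slowing-down ranges. For 8.0–14.1 eV, also compute root-mean-square electron–partner separations and set them beside the radiolysis value of 6.9–8.3 nm, expecting imperfect agreement.

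Keep the original inputs, noting the sensitivity, if they pass everywhere. If they overshoot and the liquid version comes closer, issue the liquid version.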